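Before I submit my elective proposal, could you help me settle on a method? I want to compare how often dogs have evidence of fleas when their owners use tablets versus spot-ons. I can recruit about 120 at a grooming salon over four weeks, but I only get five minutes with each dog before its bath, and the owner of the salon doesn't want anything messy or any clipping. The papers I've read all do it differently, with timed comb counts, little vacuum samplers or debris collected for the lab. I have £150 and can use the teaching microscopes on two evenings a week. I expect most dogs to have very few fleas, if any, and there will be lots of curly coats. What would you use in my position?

I'd use a standardised coat brushing with a wet-paper test for flea dirt, backed up by microscopy. Dirt is easier to find than fleas in light infestations, and the method is cheap and tidy. Paper matters most, because tiny specks bleed visible halos but are easily overlooked on a slide.

- Stand the dry dog on white paper. Brush for two minutes, covering the rump, tail base, back and neck in a fixed order.
- Part curly coats and use a soft slicker brush, since flea combs snag. Clean it thoroughly between dogs.
- Fold the debris into a labelled packet, excluding bloody crusts, and note any live fleas.
- On your lab evenings, halve it, working blind to treatment. Scatter half on white blotting paper, add three drops of water, dry for ten minutes, tap off the debris and look for red-brown halos. Meanwhile, scan the rest in liquid paraffin at 40x total magnification for dark red commas or granules. Count either result as positive. If time is short, use paper alone for every dog.

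Timed combing is better for counting live fleas, but yours will mostly be zeros. Vacuum sampling may help with dense coats, but adds cost and noise.

Pilot on ten dogs, including curly ones. Record coat type, product, last dose, last bath and household cats. Call your outcome "evidence of fleas", because dirt can outlast an infestation.

With 60 dogs per group, you can reliably detect only large differences, roughly 10% versus 30%, so present the study as exploratory.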